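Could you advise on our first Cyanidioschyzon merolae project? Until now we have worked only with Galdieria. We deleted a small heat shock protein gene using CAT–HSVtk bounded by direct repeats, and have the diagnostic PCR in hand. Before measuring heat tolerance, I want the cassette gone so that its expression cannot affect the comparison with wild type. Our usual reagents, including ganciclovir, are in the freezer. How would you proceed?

Start with 5-fluoro-2′-deoxyuridine (5-FdU), which supports marker removal in C. merolae. Ganciclovir's success in Galdieria is a poor guide to other genera: it hardly inhibits CAT–HSVtk Cyanidiococcus, letting marked cells crowd out recombinants. In Cyanidiococcus, 10 µg/mL 5-FdU kills most carriers within seven days, spares wild type and gives marker-free outgrowth around day 21. Confirm that dose for your species by growing mutant and wild type at 0, 5, 10 and 20 µg/mL in chloramphenicol-free MA. Keep the selectively killed cultures until they recover, then check clones by PCR and for chloramphenicol sensitivity.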